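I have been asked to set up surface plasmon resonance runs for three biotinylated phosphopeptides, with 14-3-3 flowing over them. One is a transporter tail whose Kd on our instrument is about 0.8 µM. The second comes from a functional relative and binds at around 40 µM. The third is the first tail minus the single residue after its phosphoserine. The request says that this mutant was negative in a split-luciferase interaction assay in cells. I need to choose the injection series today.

My first impulse is to give the mutant only the highest concentrations. But what did the luciferase assay see? It followed occupancy, roughly f × P/(Kd + P), where P is excess partner and f is the share of tails phosphorylated. Trimming beside the serine can hurt kinase recognition as well as binding, and two moderate defects could put the light at background. On my chip, every tail will already have its phosphate.

So I should work from the parent. Multiplying 0.8 µM by 3 to 25 gives about 2 to 20 µM, which is still tighter than the functional relative. That range has little behind it beyond a pair of channel tails, so I will scout broadly.

First, I will capture each peptide at low density, with unphosphorylated peptide as a control surface. I will inject gamma from 1 nM to about 100 µM, since sigma alone might miss the interaction.

Next, I will fit the reference-subtracted plateaus to response = baseline + amplitude × P/(Kd + P), then repeat with closer spacing near Kd. All three comparisons must stay on this instrument, because solution values could differ fivefold.

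The chip cannot tell me f. I will request a short kinase time course on parent and mutant, sampled before either finishes. I also need phosphate-affinity gels of the reporter cells, including phosphatase-treated and serine-to-alanine lanes.

Then I must check for an adjacent upstream phosphosite. If one exists, I will order singly and doubly phosphorylated versions, since an extra phosphate could drive Kd into the hundreds of micromolar.

Finally, I will set the mutant beside the functional relative. If it binds at least as well, my report will say that affinity alone does not explain its failure, and will point to phosphorylation and other partners.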